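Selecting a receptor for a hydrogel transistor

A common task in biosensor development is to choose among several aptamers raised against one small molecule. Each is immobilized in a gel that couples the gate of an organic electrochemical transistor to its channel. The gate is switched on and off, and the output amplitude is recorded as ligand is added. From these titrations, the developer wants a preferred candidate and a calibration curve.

The usual practice is to keep the strongest responder at room temperature, but this can discard a good aptamer or yield a calibration that runs backward in use. Temperature appears to change how an aptamer refolds on binding. The DNA layer may compact, extend or barely move, so its capacitance (C ≈ εA/t, for permittivity ε, area A and thickness t) may rise, fall or hold steady. Even neutral ligands can evidently signal this way in dilute gels at physiological salt.

Above all, compare candidates at several controlled temperatures: at least 21, 25 and 35 °C, plus the operating temperature. Use three gels each and matched nonspecific DNA controls. At every temperature, obtain a stable blank amplitude ΔV₀, add ascending ligand concentrations for 15 minutes each, and record R = ΔV − ΔV₀ with its sign. Where R clearly exceeds controls, fit R = Rmax·c/(KD + c), with c the free concentration and KD apparent.

Choose a candidate that keeps a strong response of one sign across the working range. The evidence is narrow and some aptamers may never reverse, so test each one.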